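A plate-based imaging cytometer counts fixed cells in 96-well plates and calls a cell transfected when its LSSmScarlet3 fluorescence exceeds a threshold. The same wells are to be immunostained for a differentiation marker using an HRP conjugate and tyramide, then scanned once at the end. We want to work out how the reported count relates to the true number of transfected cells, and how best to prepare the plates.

Each cell's reading arises from its initial reporter signal F, the fraction r that survives staining, and background B, so I = rF + B. With a threshold T above background, a cell is counted when rF > T, or F > T/r.

Halving r therefore doubles the expression needed for detection. At r = 0, every cell is missed, and no rescaling recovers them. A conventional peroxidase block can reach that limit: 0.3% hydrogen peroxide for 15 minutes at room temperature can silence LSSmScarlet3 despite its chemical stability.

It follows that the block must go, and a far-red fluorescent secondary makes it unnecessary. If tyramide is required, develop briefly without blocking, and assess endogenous activity in wells lacking HRP conjugate. If blocking is unavoidable, scan the reporter first and register the two scans.

The value of r in tyramide buffer, with about 0.0015–0.003% peroxide, is unknown and must be measured. Scan pilot wells before and after processing at constant settings, alongside buffer-only wells, and calculate r = (I_after − B_after)/(I_before − B_before). Confirm that cells just above T are still detected.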